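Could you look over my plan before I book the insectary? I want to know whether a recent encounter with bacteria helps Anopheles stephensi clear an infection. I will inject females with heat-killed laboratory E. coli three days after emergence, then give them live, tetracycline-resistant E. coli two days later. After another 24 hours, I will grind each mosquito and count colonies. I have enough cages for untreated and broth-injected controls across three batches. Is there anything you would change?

Your design suits the question, and I would keep the heat-killed preparation. Dead bacteria become a doubtful choice when they are injected into larvae and the benefit is sought in adults, because the stimulus seems to need to outlast metamorphosis. Your females have already emerged at the first injection, so that concern does not apply.

Here is how I would proceed.

1. Heat the culture at 95°C for 10 minutes, and plate a sample to confirm that nothing grows.
2. Randomly assign females of the same age to your three groups, allowing at least ten survivors per group in every batch.
3. Challenge all groups from one suspension, and plate it to establish the delivered dose.
4. Spread dilutions of each homogenate on tetracycline agar, and record any deaths before sampling.
5. Compare loads with batch included as a blocking factor.

The key contrast is killed bacteria against broth, since it separates bacterial exposure from wounding. Protection is not guaranteed, but you can read that contrast in the ordinary way for this dose and interval.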